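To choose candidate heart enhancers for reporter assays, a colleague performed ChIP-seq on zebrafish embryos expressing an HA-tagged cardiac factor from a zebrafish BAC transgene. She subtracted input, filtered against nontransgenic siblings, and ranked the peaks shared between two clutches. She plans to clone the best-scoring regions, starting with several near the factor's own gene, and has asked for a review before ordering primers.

Strike the BAC's entire source region from the ranking before choosing anything. Transgenic embryos carry additional copies of it, which can lift background above the calling threshold even after input subtraction. The siblings lack those copies and both clutches share them, so neither safeguard settles the matter. Map the clone's ends, shelve all candidates between them, and infer the binding motif from peaks elsewhere. A shelved candidate deserves primers only with separate support, for example a well-defined summit on a strong, locally rare motif match. Record the others as undecided.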